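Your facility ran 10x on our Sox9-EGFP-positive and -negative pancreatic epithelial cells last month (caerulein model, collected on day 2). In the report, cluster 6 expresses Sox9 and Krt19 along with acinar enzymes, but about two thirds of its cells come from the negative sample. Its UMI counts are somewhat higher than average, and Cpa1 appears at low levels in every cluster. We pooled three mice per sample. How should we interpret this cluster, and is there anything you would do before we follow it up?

Cluster 6 most likely represents acinar cells undergoing acinar-to-ductal metaplasia, which is expected two days after caerulein, but we would exclude two artefacts first.

1. Genuine metaplastic cells could fall in the negative sample because EGFP lags behind Sox9 induction or remains below the gate. Look for EGFP transcripts, adding the sequence to the reference if needed, and for injury genes such as Reg3b and Clu. Compare the cluster's share of each sample too, since sorting and cell recovery distort the two-thirds figure.
2. Acinar and ductal doublets would explain the mixed markers and higher UMI counts, although acinar cells are naturally RNA-rich. Run scDblFinder on each sample. Doublets should look like the sum of two clusters, with no genes of their own.
3. Ambient RNA probably explains Cpa1 appearing everywhere, and could make ductal cells look partly acinar. Run SoupX or CellBender, recluster, and see whether the enzymes remain above background.

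If the cluster survives, stain day 2 and saline sections for SOX9, CK19, CPA1 and GFP, using at least three mice each. Individual cells with SOX9 and CPA1 but little GFP would confirm both the state and the reporter gap. Pooling leaves one replicate per fraction, so treat the proportions as descriptive. For follow-up, collect all epithelial cells and hashtag each mouse.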